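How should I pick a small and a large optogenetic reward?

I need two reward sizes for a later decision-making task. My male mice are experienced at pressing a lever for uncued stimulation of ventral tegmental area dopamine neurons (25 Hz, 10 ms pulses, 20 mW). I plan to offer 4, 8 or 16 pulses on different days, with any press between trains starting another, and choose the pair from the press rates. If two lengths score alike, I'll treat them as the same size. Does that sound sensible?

Best answer: Add a 1 s lockout after each train before you choose. When the lever re-arms immediately, mice press at similar rates for 4, 8 and 16 pulses, so your plan could lead you to call different rewards the same size. With a second in which presses earn nothing, pressing stays high for 16 pulses, is intermediate for 8, and falls to floor for 4.

Results differ between labs, so build a check into the selection:

1. Get pressing stable on your present schedule.
2. Program the lockout to start when the train ends. Timing it from the press would give each train length a different wait after stimulation.
3. Run 4 and 16 pulses at both 0 and 1 s in the same mice, counterbalancing the order.
4. Divide presses made outside stimulation, including unrewarded ones, by the time outside stimulation. Don't score trains earned, because the schedule caps those.
5. Look for a gap between 4 and 16 that appears or widens at 1 s. That tells you immediate re-arming was hiding a difference.
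6. Adjust the lockout from that pilot if needed, then run all three lengths at the same setting.

Don't assume a much longer wait will work better, since 3 or 10 s can suppress pressing for all three trains. Also, a floor at 4 pulses doesn't make that train worthless. It still reinforces pressing with immediate re-arming, but the lockout can't rank it against another train at floor, such as 2 pulses.

Pilot random ratios averaging 5–10 presses per train as well. These separate stimulation frequencies in rats, though it isn't established that they separate train lengths.

Take forward two lengths that come apart clearly in your own mice. If you want both to sustain pressing across a short wait, begin with 8 and 16.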